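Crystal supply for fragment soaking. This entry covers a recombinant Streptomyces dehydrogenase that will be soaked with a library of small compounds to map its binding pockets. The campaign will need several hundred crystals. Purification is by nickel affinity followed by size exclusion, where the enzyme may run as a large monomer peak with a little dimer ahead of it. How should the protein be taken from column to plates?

1. Collect both peaks separately. In another bacterial protein, reportedly only the minor dimer crystallizes, so check both here.
2. Concentrate and screen each immediately. Refrigerating that protein reportedly increases its dimer but impairs crystallization.
3. If dimer hits reproduce and supply is short, refrigerate a small portion for three days, re-separate, and immediately repeat the fresh dimer's condition and concentration. A bigger peak alone does not show that the protein is usable.
4. Try ageing more only if it crystallizes equally well. Otherwise, supply the campaign from new preparations.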